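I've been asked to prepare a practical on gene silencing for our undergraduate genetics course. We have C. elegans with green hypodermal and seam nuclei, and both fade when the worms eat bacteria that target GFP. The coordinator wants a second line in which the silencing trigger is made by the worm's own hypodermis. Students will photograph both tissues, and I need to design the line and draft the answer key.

I could easily copy the feeding answer and write that everything fades. However, a hairpin made in the hypodermis can act locally even though these worms transport RNA normally. My provisional key will say that hypodermal GFP falls sharply and seam GFP looks unchanged.

I'll inject a construct with sense and antisense GFP arms separated by an intron, along with a red co-marker. Its promoter will be dpy-7syn1. Unmodified dpy-7 has a little activity in dividing seam cells and might spoil the contrast.

Students will set one exposure per tissue on non-red siblings and reuse it on red worms, which avoids saturating the seam while hunting for faint nuclei. They'll tally absent, reduced and unchanged signals, since not every carrier will go fully dark.

I must try this myself with the actual array and larval stage before printing anything. The support is only qualitative, and labs differ on how far such silencing travels. Should the seam fade, I'll test a sid-1 mutant, reading restored brightness as transport and continued fading as probable promoter leakage.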